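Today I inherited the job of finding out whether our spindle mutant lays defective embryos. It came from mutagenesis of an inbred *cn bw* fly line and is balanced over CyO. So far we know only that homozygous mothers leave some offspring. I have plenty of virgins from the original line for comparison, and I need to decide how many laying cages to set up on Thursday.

I should set up three cages, with mutant, parental and CyO sister mothers, all given the same wild-type fathers. Untreated inbreds can hatch poorly and hide an effect, while balancer sisters mask recessive background defects and can inflate it. If those controls disagree, I will stage timed, DAPI-stained embryos and locate the parental arrest, perhaps in the first mitosis. I will compare mitotic cycles with and without those arrests, removing them from all three groups. The controls should then agree, with the mutant differing from both, before I claim an effect. A mutation acting at that same stage would need outcrossing.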